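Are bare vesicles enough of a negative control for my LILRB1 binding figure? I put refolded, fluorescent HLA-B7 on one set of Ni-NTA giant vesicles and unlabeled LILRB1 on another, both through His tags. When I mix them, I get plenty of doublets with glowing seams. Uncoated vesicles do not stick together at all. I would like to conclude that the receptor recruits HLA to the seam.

You also need HLA-B7 vesicles alone, at identical loading. Refolded, labeled class I proteins can form those seams without any receptor, although many other His-tagged proteins do not. Bare vesicles cannot reveal this, and the evidence is too limited to predict your batch.

Subtract background and divide seam intensity by the sum of both free rims. A result above 1, while a lipid dye stays near 1, indicates self-binding. Check three preparations. Then give the LILRB1 vesicles their own color and score HLA–LILRB1 seams separately, because only those support your conclusion.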